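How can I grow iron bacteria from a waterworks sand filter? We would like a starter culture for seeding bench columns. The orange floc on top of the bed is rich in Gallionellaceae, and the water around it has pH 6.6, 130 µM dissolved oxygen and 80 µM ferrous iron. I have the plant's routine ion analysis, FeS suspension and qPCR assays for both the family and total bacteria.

The usual first choice is a semisolid gradient tube, but its growth band holds much less oxygen and iron than your filter. Simply omitting the gel creates another problem, because cells ride their oxides down onto the FeS, where oxygen is close to zero.

Give them a ledge to land on. Solidify 1–2 mL of 0.5% agarose medium in a 10 mL tube. Combine FeS suspension 1:1 with medium, add 1.3% agarose and autoclave. With the tube held at 45°, set 0.5–0.8 mL along one wall so that part of the base stays clear. Top with 4 mL of liquid medium and leave an air headspace, since oxygen thins toward the bottom.

Build that medium around the plant's major ions, pH and alkalinity, adding ammonium, phosphate, vitamins and trace metals. In uninoculated tubes, measure oxygen and Fe(II) on the ledge. Expect oxygen near 75 µM, so try shallower liquid to approach your 130.

Incubate 10^-4 to 10^-6 floc dilutions for two weeks, dark and at filter temperature, then assay the ledge deposits. Experience comes mainly from spring mats, so run your ordinary tubes alongside.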